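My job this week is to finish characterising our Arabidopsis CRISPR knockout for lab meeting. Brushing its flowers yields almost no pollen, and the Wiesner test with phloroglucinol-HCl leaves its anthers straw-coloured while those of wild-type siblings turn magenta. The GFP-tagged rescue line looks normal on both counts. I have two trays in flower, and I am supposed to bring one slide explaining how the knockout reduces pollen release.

I am tempted to draw arrows from gene to lignin to anther opening, but nobody has seen these anthers stay shut. The reagent responds mostly to coniferaldehyde residues, so straw-coloured anthers might be lignified, open punctually and simply contain dead pollen. The rescue would look the same if the gene controlled each trait separately.

I therefore need to see inside, using at least three plants per genotype. Toluidine blue sections from stages 11 to 13 will show whether the septum opens at 12 and the stomium at 13, and whether grains vanish along the way. Alexander staining of whole anthers will distinguish purple, filled grains from green, aborted walls.

I will draw the dehiscence arrow only if pollen is held behind a closed or late stomium. Timely opening with collapsed grains puts abortion on the slide instead. I will also compare cleared anthers at matched confocal settings (405 nm excitation, 420–530 nm emission), because preserved autofluorescence would suggest changed lignin composition.

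If the microscopy is unfinished by the meeting, the slide will say that the cause is unknown.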